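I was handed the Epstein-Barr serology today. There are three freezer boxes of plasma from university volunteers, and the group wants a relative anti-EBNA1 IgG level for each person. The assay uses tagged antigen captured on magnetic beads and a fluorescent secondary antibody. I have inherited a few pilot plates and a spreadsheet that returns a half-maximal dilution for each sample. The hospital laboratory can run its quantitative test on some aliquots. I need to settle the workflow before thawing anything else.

First and above all, I must see the curves on common axes, with none rescaled to its own maximum. Plasmas can plateau orders of magnitude apart on beads, so a flat top may still tell me how much antibody someone has. The spreadsheet would miss that. If I divided an entire curve by a hundred, it would return exactly the same EC50, flattering a weak sample.

To get those curves, I will choose volunteers ranging from weak to strong and run eight fourfold dilutions starting at 1/25. Antigen-free beads go into every well.

If the heights differ widely, I will keep height in the score and avoid forcing a shared Top on the fits. For each titration, I will subtract the empty-bead reading and calculate the area under the curve. That means averaging each pair of neighbouring signals, multiplying by their spacing in log dilution, and summing over the same range for everyone.

I also want a cheaper candidate, namely log(antigen-bead signal / empty-bead signal) at a single dilution. It needs nearly maximal signal and tight replicates. I will try 1/100, because more concentrated plasma can be noisier and can suppress the signal through a prozone effect.

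Every plate gets a titrated positive pool, so that I can follow drift and calibrate against a reference standard.

Then I will calculate Spearman correlations between the hospital's values and each of the three readouts, and look at the scatterplots for flattening among strong samples. If one dilution does as well as the area, I can stop titrating routinely.

Should the curves share a plateau and merely shift sideways, the spreadsheet can stay. If strong samples pile up at a bead or detector limit, I will dilute them further.

The evidence for this approach is narrow, and the reason for unequal plateaus is unsettled, so my own checks matter. Even good agreement will justify only a semiquantitative ranking.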